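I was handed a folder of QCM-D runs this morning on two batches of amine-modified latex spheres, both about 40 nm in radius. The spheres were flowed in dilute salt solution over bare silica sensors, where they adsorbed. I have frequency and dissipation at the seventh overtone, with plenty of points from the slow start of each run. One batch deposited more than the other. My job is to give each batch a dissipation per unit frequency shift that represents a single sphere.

My instinct is to extrapolate ΔD/|Δf| to zero coverage. Is there any reason not to? That fails when linkers hold particles above the surface. Hydrodynamic interactions then persist to very low coverage, the ratio keeps drifting as about |Δf|^−0.15, and I would have to compare the prefactor in ΔD = a|Δf|^0.85.

These spheres sit directly on silica, though, with nothing holding them away from it. Their ratio has a usable low-coverage limit, so the ordinary extrapolation is right.

I'll zero both channels just before adsorption, confirm that the frequency normalization matches, and plot ΔD/|Δf| against |Δf|. After dropping the first noisy points, I'll fit a straight line to the early portion and read off its intercept. I should stay below about 5% coverage, since |Δf| stops being proportional to the amount bound beyond that, and ΔD usually peaks around 20%.

I'll send back the two intercepts in 10⁻⁶/Hz, with their fitting windows and the scatter between runs. The extrapolation takes care of the unequal deposition.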